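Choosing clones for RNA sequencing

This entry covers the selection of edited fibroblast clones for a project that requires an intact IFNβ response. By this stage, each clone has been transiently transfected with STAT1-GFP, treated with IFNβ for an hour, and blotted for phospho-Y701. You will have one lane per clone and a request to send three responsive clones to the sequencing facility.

1. Hold the shortlist. Excess STAT1 can acquire Y701 phosphorylation independently of the interferon receptor, so a defective clone could pass.
2. Repeat with untreated partners, including identically transfected parental and IFNAR1-null cells. This background is sparsely documented and varies inexplicably between labs, so never presume that null lanes are empty or that resting bands reflect DNA-induced interferon.
3. Calculate (phospho/total STAT1, treated) ÷ (phospho/total STAT1, untreated), because responsiveness means an increase. Send clones clearly exceeding the null, which should score near one.
4. Retest doubtful clones untransfected, using endogenous STAT1, because background compresses induction.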